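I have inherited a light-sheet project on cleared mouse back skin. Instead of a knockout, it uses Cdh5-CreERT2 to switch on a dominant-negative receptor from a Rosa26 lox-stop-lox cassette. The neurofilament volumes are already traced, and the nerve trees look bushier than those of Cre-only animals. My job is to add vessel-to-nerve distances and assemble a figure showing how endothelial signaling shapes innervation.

Before measuring distances, I need to know where this cassette turns on. The perineurium around nerve bundles makes VE-cadherin, and this driver recombines it too. Losing a receptor there can change branching, so blocking one might as well. Proximity to vessels cannot tell me which cells are responsible. I'll search individual planes of reporter skin for labeled, CD31-negative sleeves around axons, then request a cross to Krt19-CreERT, which reaches perineurium sparsely and spares skin vessels. Crediting endothelium would take a driver shown to spare those sleeves. For now, my legend says "Cdh5-expressing cells."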